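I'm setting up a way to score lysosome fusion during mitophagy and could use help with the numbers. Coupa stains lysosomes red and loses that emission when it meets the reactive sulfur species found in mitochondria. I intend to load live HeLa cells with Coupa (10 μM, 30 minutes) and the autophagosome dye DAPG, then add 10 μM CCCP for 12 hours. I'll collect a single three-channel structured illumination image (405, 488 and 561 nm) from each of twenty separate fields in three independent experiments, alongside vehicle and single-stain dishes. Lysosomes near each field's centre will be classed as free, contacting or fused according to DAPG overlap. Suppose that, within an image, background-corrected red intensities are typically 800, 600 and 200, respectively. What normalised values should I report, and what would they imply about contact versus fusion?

Dividing by the free lysosomes in each image gives 1.00 for free, 0.75 for contacting and 0.25 for fused, meaning 25% and 75% less red signal. Photobleaching or uneven illumination could mimic such losses if the classes were imaged differently. However, each field is imaged once, all three classes share that acquisition, and you score near the centre, so those effects should largely cancel in the ratio. Report 1.00, 0.75 and 0.25, averaged within each experiment, with the spread across your three experiments. Fusion is associated with three times the signal loss of contact, consistent with limited exposure to mitochondrial reactive sulfur species during contact and substantial content mixing after fusion.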